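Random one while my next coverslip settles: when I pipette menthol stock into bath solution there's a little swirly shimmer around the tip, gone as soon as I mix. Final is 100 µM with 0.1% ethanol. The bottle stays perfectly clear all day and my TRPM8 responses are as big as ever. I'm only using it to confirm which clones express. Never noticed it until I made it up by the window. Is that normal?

Yes, that's normal. You're seeing schlieren, the same effect as the shimmer above a hot road. Ethanol and saline have different refractive indices, so light bends where the two meet, and the swirl disappears once they're mixed. Plain ethanol would do it too. It has almost certainly happened every time you've made the solution, and the directional light from the window just made it visible.

Menthol coming out of solution would look like a lingering milky haze, oily droplets or small crystals. It dissolves in water to a few millimolar, so at 100 µM you're well below the limit, and 0.1% ethanol is a routine amount of vehicle. With a clear bottle and responses as big as ever, there's nothing to change for picking out expressing clones. Just keep the stock and the bottle capped between uses, since both menthol and ethanol evaporate, and carry on with your next coverslip.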